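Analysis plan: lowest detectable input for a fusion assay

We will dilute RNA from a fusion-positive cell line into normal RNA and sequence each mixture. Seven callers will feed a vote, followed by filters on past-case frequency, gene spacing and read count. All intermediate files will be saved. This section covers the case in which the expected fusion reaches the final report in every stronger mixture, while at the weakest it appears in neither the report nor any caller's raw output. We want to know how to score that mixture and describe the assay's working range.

We will score the weakest mixture as a detection failure.

A missing positive sometimes points to filtering. Read thresholds can discard real drivers, and a fusion supported by several callers can be dropped because it looks common among past calls, although that is established for only one pair in a synthetic control. Both kinds of loss require a call to exist. Here the raw outputs contain none, so the vote and the downstream filters had nothing to remove.

The analysis will proceed as follows.

1. We will record the absence from all seven raw outputs, matching the two gene names in either order.

2. For each stronger mixture, we will tabulate the dilution, the number of supporting callers and the reads reported by each. This will describe how support changes as the fusion becomes scarcer.

3. We will enter the weakest mixture as a false negative arising at or before calling. That classification holds whether the fusion's molecules were never sequenced or its reads went unrecognized, and we will not claim to know which occurred.

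4. We will leave the vote threshold, filter settings and frequency table unchanged in response to this miss. Rerunning this mixture with the filters off could not restore it. Nor could an exemption for known pathogenic pairs, which needs two callers, or a separate review, which needs one. The exemption belongs in routine use wherever past frequency is filtered, but very dilute fusions are sometimes missed despite it.

5. We will limit the conclusion to this fusion in this material. Its survival in the stronger mixtures shows that this pair passes the frequency and spacing rules, without clearing other pairs.

We will report the weakest mixture as not detected and give the next stronger mixture as the lowest tested level at which the assay found the fusion.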